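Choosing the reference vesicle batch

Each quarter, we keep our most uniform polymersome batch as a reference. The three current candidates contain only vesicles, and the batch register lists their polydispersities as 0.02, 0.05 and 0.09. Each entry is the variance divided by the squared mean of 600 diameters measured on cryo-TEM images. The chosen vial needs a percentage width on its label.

1. Check where the numbers came from. A polydispersity index from dynamic light scattering can misorder similar batches because it is inferred from an intensity-weighted decay. These entries come from hundreds of individually measured, hydrated vesicles, so that concern does not apply.
2. Take each square root, which by definition gives the standard deviation over the mean. The widths are about 14%, 22% and 30%.
3. Keep the first batch and label it "14% by cryo-TEM." The existing counts support that choice without further measurement.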